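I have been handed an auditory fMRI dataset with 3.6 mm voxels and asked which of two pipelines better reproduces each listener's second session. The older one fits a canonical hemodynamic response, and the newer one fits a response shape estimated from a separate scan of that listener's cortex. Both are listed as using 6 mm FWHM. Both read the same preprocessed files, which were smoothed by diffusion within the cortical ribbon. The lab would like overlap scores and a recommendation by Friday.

I will compare the pipelines directly, pairing their scores within each listener. Equal FWHM would mislead me if one smoother stopped at cortical boundaries while the other averaged freely, since the first would pool fewer voxels and might win by doing less. Here both models receive identical smoothed files, so that difference cannot arise, and I need no noise-matched Gaussian. I will fix the reference, mask and threshold, compute Dice and correlation, and base my recommendation on the mean paired differences and their confidence intervals.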